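Cleaning a sample biases a measurement whenever the discarded part carries a special share of what is being measured.

Our imaging users see this when they delete brain scan frames spoiled by movement. Motion averaged over the remainder excludes the largest jolts, which flatters the scan unless the lost frames are also counted.

Our soil users see it when they wash separating salts out of mineral fractions. Carbon leaves too, probably dissolved or dispersed, and some soils lose more than others. The processes are unrelated, but either can distort a comparison.

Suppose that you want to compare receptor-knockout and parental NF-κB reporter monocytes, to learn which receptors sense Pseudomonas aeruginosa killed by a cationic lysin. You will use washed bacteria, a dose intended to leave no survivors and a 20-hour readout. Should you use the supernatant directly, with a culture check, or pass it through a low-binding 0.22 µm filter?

The second route has a discard. Like the deleted frames and the wash water, the membrane may take a distinctive share, here perhaps bacterial components clumped by lysin. A receptor could then seem irrelevant because its ligand never arrived.

Filtration can remove the entire NF-κB response to such supernatant, though this rests on a single lysin and strain. Low-binding membranes would still stop clumps by size. We recommend the first route: plate 100 µL with the lysin neutralised, incubate at least overnight at 37°C, and require no colonies. Stimulate every line with unfiltered material, with suitable antibiotics present, and reserve a matched filtrate for measuring the loss in parental cells.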